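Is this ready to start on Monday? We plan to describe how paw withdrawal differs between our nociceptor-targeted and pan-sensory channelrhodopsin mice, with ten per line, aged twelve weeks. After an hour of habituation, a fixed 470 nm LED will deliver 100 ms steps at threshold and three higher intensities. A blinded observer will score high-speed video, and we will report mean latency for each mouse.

Nearly, but you are exploring the size of the input while holding its onset constant. Two systems can react alike to a sudden change and quite differently to a creeping one, so such a design can understate how far apart they are. Averaging then discards any difference in reliability.

Your steps will probably produce similar fast and slow latency clusters in both lines. What you stand to miss is that, as light builds slowly, pan-sensory mice can vary widely from trial to trial while nociceptor-targeted mice stay consistent. The evidence is limited, and the idea that gradual light gives touch fibres time to inhibit nociceptive signalling has not been tested.

Before starting, add the time course of the light to your design. Program I(t) = Imax × t/15 s, with the light ending at withdrawal, and choose Imax in a pilot so that the faster line lifts its paw after about 1–2 s. Give both lines that same ramp at least seven times per mouse, counterbalanced with your steps and two minutes or more apart. Run opsin-negative mice through the full ramp to exclude heating. For the ramps, replace the single mean with two numbers per mouse, median latency and coefficient of variation.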